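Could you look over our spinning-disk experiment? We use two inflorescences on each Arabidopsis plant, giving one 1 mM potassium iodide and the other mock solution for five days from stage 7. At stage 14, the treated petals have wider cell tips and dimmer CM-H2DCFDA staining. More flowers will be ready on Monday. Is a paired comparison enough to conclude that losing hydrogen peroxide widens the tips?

Pairing cannot settle that, because repeated KI can also raise superoxide in petals. On Monday, split sibling petals between your peroxide dye and 40 µM dihydroethidium for 30 minutes. Expect KI petals to be brighter with dihydroethidium, so set that exposure on them and lock it. For each plant and dye, divide background-subtracted KI intensity by mock. Other labs' findings are mixed, so confirm the direction yourself. If dihydroethidium rises while CM-H2DCFDA falls, report a shifted balance of reactive oxygen species, with either or both changes possibly widening the tips.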